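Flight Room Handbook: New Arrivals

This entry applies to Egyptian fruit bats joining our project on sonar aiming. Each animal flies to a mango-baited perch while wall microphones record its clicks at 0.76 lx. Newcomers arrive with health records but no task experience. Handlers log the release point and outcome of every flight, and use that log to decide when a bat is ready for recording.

A hasty screen at recording light levels could label capable bats untrainable. They may fail to learn in near darkness what they can later do there.

1. Set the room to about 28 lx. This matters most, probably because newcomers learn the layout by sight.
2. Fix and mark the perch, since even a 15 cm shift can spoil dim landings. Hang inaccessible mango elsewhere to control for smell.
3. Allow exploration until the bat feeds, then vary releases so it learns more than one route. Rest it for three minutes after landings.
4. Stay in the light until it attains 80% success on two consecutive days, so that one lucky session cannot qualify it.
5. Switch to 0.76 lx without rearranging anything, and repeat that criterion before recording, because transfer needs confirming.
6. Credit landings after circling, which is normal in dim light, and list direct landings separately.

The evidence is sparse, so check each bat's log. This procedure is unsuitable for studying learning without vision, and 0.76 lx may still permit sight.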